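Strong support from two kinds of evolutionary tree looks like proof of a bacterium's genus. Among close freshwater relatives, however, both trees can be misled by small errors in the reference alignment from which they were calculated. Changing the method cannot test an input that stays the same, and we ask users to remember this when ordering lines.

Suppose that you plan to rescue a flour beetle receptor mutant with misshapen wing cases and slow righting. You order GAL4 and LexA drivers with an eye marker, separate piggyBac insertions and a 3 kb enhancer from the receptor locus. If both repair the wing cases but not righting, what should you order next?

These lines also hold one input constant, so any harm it does can recur. The activators are your two trees and the enhancer is your alignment. Their agreement could persuade you that the right cells are insufficient.

In Drosophila, a gene's own enhancer fragment can cause a behavioural defect, hiding rescue of that trait while morphology recovers. We can only suspect this in beetles. Before ordering broader drivers, time righting in otherwise normal beetles carrying each driver alone, at the rescue copy number, against matched non-carriers. Then order a driver from an unrelated locus, verify its overlap and its harmlessness alone, and repeat the rescue without the original fragment.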